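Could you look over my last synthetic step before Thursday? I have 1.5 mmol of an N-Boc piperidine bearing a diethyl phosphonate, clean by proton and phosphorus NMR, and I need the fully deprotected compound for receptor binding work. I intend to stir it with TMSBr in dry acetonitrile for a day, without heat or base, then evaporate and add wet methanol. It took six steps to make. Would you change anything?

Add 3-mercaptopropyl silica and triethylamine together, ahead of the TMSBr. Your batch will release 3 mmol of ethyl bromide, which can alkylate the newly exposed piperidine without heating. Leaving out base does not guarantee that the nitrogen stays protonated, and adding base without thiol could encourage the side reaction.

Support for this remedy is limited to one compound family, so rehearse these suggested amounts on 0.10 mmol.

1. Slurry that portion under nitrogen in dry acetonitrile with 0.40 mmol of triethylamine and 0.40 mmol of supported thiol, which is 0.33 g of dry silica at 1.2 mmol/g.
2. Drip in 0.80 mmol of TMSBr at 0 °C, then stir at room temperature until LC-MS shows full deprotection.
3. Filter, rinse with acetonitrile, concentrate and stir for an hour in aqueous methanol, including aqueous methanol washings of the silica.
4. Desalt by ion exchange, then look for material 28 mass units heavy with an ethyl quartet near 3.2 ppm.

If you find it, raise the thiol charge and shorten the reaction before committing the rest.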